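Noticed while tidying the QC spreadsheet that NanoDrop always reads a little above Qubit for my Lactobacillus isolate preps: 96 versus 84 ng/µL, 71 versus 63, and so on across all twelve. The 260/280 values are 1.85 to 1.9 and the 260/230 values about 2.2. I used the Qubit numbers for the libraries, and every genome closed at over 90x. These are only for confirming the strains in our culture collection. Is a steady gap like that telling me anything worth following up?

No, that gap is normal and there's nothing to follow up. Your NanoDrop readings are about 13 to 14% above Qubit, which is good agreement for genomic DNA.

The instruments measure slightly different things. NanoDrop counts everything that absorbs at 260 nm, including traces of RNA, single-stranded DNA and free nucleotides, while the Qubit dye is selective for double-stranded DNA. A small, steady offset is what you'd expect from twelve preps made the same way, and calibration differences can contribute too. Your purity ratios are good, and closed genomes at over 90x show that the DNA did its job.

Keep using Qubit for library input and NanoDrop for purity. I'd only look into a future prep if NanoDrop read around twice the Qubit value, which usually means leftover RNA and calls for RNase, or if the 260/230 fell well below 1.8, when a bead cleanup would help.

You can get on with confirming the strains. Average nucleotide identity above about 95 to 96% to the type strain supports the species, while confirming a particular strain takes a SNP comparison with its own reference, if one exists. Lactobacillus was split into many genera in 2020, so a result such as Lacticaseibacillus or Lactiplantibacillus may simply be the new name for what's on your label.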